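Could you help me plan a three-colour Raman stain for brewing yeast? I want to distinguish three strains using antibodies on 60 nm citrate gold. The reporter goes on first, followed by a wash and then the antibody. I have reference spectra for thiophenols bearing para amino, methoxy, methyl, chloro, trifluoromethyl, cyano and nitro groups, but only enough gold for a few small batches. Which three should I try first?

A reporter's spectrum does not tell you whether citrate gold will stay dispersed under it, but its Hammett σp is a useful guide. Thiols displace charged citrate, and electron-withdrawing groups limit the resulting loss of repulsion.

1. Start with your three highest values, which are nitro (0.78), cyano (0.66) and trifluoromethyl (0.54). Hold chloro (0.23) in reserve. Methyl (−0.17) is borderline, while methoxy (−0.27) and amino (−0.66) are likely to cause aggregation despite their polarity.
2. Coat separate portions for five minutes at about 4 µM thiol in 2 mM borate, pH 8.5. Centrifuge and resuspend them alongside uncoated gold.
3. Accept red suspensions whose absorbance near 539 nm matches the control, favouring zeta potentials close to its value of roughly −50 mV. The ranking comes from few compounds, so this check matters.
4. Record each tag's spectrum alone. Nitro and cyano separate readily, but trifluoromethyl may overlap with nitro. If you cannot resolve them, put chloro through the same checks.

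Commit your yeast antibodies once three tags have passed.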